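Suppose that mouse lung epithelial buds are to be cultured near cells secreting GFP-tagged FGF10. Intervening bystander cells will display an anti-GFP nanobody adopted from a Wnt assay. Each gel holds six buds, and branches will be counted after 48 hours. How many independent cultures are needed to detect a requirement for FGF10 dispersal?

A sample size calculation assumes that the treatment is delivered, and here delivery is inferred from work on another protein. A binder may capture one target and miss a second that carries a compatible tag. Replication then only adds precision to a comparison between effectively untreated groups.

If the bystanders fail to retain FGF10, branch counts will match, and a large experiment will seem to exclude a role for dispersal. Whether they will fail cannot be predicted. The ground for checking is an unexplained case in C. elegans, where a Morphotrap that works for Wnt captures no visible EGL-17::YPET.

The number of cultures should therefore follow a pilot. Look for ligand accumulating on nanobody cells but not on control bystanders, and for reduced ligand on buds matched for age and distance from the source. If capture is lacking, test bystanders expressing FGFR2b, the isoform that binds FGF10, in the same way. The worm's corresponding remedy, EGL-15(5A) in muscle, makes a real sink but displaces only about half the target cells. That fraction need not carry over to lung, so estimate the effect and its variation with a verified sink, and calculate the number of cultures from those.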